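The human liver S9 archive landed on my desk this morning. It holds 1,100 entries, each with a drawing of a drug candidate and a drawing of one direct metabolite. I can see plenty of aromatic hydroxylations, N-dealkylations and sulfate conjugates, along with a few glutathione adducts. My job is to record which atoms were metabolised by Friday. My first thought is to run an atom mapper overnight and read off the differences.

Which mapper I run matters, because nothing in these entries supplies the incoming atoms. RXNMapper can recruit them from the candidate itself, the probable reason it loses nearly twenty points of exact agreement to maximum common substructure (MCS) matching. I will take MCS, although LocalMapper should do equally well. With just one database behind that expectation, I will hand-label 140 random entries and count exact, partial and neighbour-only agreement apart. Mere overlap could flatter RXNMapper, so I will search partial hits for transplanted atoms.

After standardising charges and tautomers, I will sort by size and containment. Glutathione adducts come first, labelled where sulfur attaches. Other additions get the atom with a new neighbour. Cleavages get the departing carbon, or the remaining neighbour when a heteroatom goes, while hydrolysed esters get their carbonyl carbon. For leftovers, I will use hydrogen or charge differences on unchanged skeletons, and a looser MCS otherwise. Then I will include symmetric positions and store each rule. Thursday is for those leftovers, since they fail most often.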